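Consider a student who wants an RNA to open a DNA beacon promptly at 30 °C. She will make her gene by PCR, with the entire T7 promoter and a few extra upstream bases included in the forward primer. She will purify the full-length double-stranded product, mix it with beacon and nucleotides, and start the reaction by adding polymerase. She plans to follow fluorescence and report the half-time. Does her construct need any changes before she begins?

You may remember that the choice of strand can matter in T7 switches. It matters when a separate oligo completes the promoter and leaves a nick at −12. In that arrangement, a non-template nick gives slower transcription than a template nick, and a displacement driven by the RNA takes around twice as long at 30 °C. For speed, we would keep the non-template strand whole and compare the two placements over time.

Now look at how this student makes her DNA. Her promoter does begin life in an oligo, but that oligo is a primer. PCR extends it into a full strand and copies it to make the complementary one. Both strands therefore run unbroken through the promoter, and it is the addition of enzyme that starts her reaction. There is no nick to place, and so there is no second version to compare.

She should use the PCR product as it is, add the polymerase, record the curve and report her half-time.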